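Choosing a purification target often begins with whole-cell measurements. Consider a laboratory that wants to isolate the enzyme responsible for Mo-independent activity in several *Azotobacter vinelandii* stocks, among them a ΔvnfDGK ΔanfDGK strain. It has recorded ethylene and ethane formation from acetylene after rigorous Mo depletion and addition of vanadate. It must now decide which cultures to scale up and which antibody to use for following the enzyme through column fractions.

Identify the protein before scaling up. The double deletion can match its parent's ethylene output and ethane fraction, about 0.6%, so choosing a Vnf antibody because ethane appears could mean tracking an absent protein. This strain accumulates NifDK, plausibly loaded with the vanadium cofactor FeV-co. Confirm each genotype by PCR, blot for NifDK, VnfK and VnfG, and assess residual Mo by ICP-MS. In the verified mutant, follow NifDK. Its cofactor assignment is still tentative, so analyse the purified protein and include a culture grown without vanadium.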